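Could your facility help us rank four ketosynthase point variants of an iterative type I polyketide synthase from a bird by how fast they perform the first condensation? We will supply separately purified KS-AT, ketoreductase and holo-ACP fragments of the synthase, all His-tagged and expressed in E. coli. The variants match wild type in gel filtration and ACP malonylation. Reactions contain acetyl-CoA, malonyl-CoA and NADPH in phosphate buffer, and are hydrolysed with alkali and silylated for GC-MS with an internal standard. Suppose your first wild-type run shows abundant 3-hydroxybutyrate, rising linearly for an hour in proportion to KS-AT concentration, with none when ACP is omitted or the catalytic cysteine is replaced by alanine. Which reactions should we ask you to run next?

Your wild-type signal needs both ACP and the catalytic cysteine, so the question is whether its slope would faithfully report condensation in a variant.

The acetyl-CoA could be turned into acetoacetyl-CoA by a contaminating E. coli thiolase, or a host ketosynthase could use the malonyl-ACP. Either might end up as 3-hydroxybutyrate, but the blank cysteine mutant argues against both. Malonyl loading could differ between variants, though their matching malonylation and gel filtration make that, or gross misfolding, unlikely.

Once on ACP, malonate could be decarboxylated without condensing. That wastes substrate and may supply acetyl starter, but it makes no four-carbon product by itself. A variant that mostly decarboxylates would rightly score as slow.

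Acetoacetyl-ACP must then be reduced, or it could escape detection through breakdown or extension to triacetic acid lactone. If reduction were the bottleneck, I would expect the rate to flatten as KS-AT increased. It stays proportional, so the ketoreductase appears to keep up, although a much faster variant could outrun it.

Because the synthase is iterative, the hydroxybutyryl group might also return to the ketosynthase and be extended. However, you supply no dehydratase to carry it through further processing, and substantial consumption of an accumulating intermediate should bend the time course. Abundant product rising linearly for an hour argues against that, and against running out of free ACP. Finally, alkali releases the product for measurement alongside any already free. Some could dehydrate to crotonate or be lost in extraction, but every variant yields the same analyte, so identical workup should preserve the order.

I would ask us to run the four variants beside wild type in the existing assay, in triplicate at 10, 20, 40 and 60 minutes, and rank their initial slopes per unit of KS-AT. Use one enzyme concentration within the proportional range and shared batches of ACP and ketoreductase. My two checks would be to retain the cysteine-to-alanine blank and to repeat any variant that exceeds the validated rate range at half the enzyme concentration. I am fairly confident this will give the right ranking, with slopes that overlap within error reported as ties.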